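Two hours in detergent can turn hepatitis E virus that seems indifferent to an antiserum into virus that it neutralizes. The detergent removes a membrane that hides the capsid, even in some mutant stocks assumed to have none.

In chromosome contact mapping, the enzyme MboI cuts DNA well in thin slices of fixed liver and poorly in thick ones, possibly because it struggles to move through the tissue. Both cases warn that a target's surroundings can make a working reagent look weak.

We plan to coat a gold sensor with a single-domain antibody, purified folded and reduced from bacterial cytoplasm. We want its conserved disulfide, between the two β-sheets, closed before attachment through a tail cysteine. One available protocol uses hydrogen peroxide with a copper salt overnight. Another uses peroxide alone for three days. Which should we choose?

Here too the reaction site is covered, so extra time may achieve little.

| Agent | Target | Obstacle |
|---|---|---|
| Antiserum | Capsid | Membrane |
| MboI | DNA | Possibly fixed tissue |
| Peroxide | Internal cysteines | Probably the fold |

Buried pairs in titin's related Ig domains stay mostly reduced after three days in peroxide. The second protocol might therefore coat the sensor with reduced protein that we believed was bonded.

Start with the first. Unlike stripping or slicing, it relies on catalysis, and its support comes from titin. Use 1 mM CuCl₂ and 0.3% peroxide overnight, without chelators or reductants, warming from 4 °C to room temperature if needed. Free the tail with 20 mM TCEP for 30–60 minutes on ice, then run size exclusion. Before coating, check intact mass for damage and count thiols in a denatured aliquot. About one per molecule should remain if the internal bond has formed and survived.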